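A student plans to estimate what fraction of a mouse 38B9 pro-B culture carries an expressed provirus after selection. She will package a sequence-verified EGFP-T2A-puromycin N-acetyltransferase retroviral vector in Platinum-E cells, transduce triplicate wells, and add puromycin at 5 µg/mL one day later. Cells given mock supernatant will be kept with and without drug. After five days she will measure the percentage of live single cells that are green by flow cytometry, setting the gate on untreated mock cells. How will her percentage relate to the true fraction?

The measured percentage will match the true fraction if cells expressing the provirus are detectably green and other cells are not. Here, EGFP and the resistance enzyme come from one open reading frame, with EGFP first, so making the enzyme entails making the fluorescent protein.

One possible concern is incomplete separation at T2A, which would leave some EGFP fused to the enzyme. To alter the count, this would have to push resistant cells down into the autofluorescence range. T2A usually separates most of the product, and the residual fusion generally retains both fluorescence and resistance. A modest change in brightness would barely affect the percentage above the gate.

A second concern is that weak expressers might survive while appearing negative, since an enzyme can be effective at low abundance. However, 5 µg/mL is a substantial dose for a mouse lymphoid line and favours stronger expression, while stable EGFP has six days to accumulate. Retroviral EGFP normally stands well clear of the low autofluorescence of these small cells, so any missed tail should be minor. Starting selection at one day may kill some cells that are slow to express, but that reduces yield without distorting the measurement of the surviving culture.

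Untransduced survivors are unlikely after five days, and the drug-treated mock wells will reveal any failure of selection. Even if some remain, they will correctly be counted as negative, lowering the true and measured fractions together.

Her percentage should therefore closely match the true fraction of live cells carrying an expressed provirus, with at most a slight underestimate from dim cells. Provided the drug-treated mock cells die, both values should be high, roughly 90 to 100 percent. The figure describes the selected culture, as she intends, and does not give the initial transduction efficiency.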